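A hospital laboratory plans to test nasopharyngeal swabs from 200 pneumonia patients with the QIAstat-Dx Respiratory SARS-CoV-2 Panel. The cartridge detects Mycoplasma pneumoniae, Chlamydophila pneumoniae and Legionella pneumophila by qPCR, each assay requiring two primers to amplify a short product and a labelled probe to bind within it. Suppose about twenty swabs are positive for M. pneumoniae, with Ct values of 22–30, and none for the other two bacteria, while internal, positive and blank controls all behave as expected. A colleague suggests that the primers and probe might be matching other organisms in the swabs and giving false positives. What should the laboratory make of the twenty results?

If these twenty results turned out to be wrong despite good controls, your colleague's explanation would be one place to look. Blanks contain no patient flora, and the positive and internal controls show only that the chemistry works, so none of them tests for cross-reaction.

Consider what it would take, though. Another organism would need sites for both primers, correctly oriented and close together, with a probe site between them. A chance match to one oligonucleotide gives no signal. Ct values of 22–30 also imply a substantial amount of amplifiable template, whereas poorly matched priming tends to give late, weak signals. The closest relative, M. genitalium, is not expected in the nasopharynx, oral mycoplasmas are much more distant, and commercial panels are checked against related species and respiratory flora. Cross-reaction at this strength in twenty patients is very unlikely.

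Sporadic contamination could also escape a blank. However, the cartridges are closed, your blanks are clean, and trace carryover usually appears at later cycles, so it is a poor explanation for this series.

The controls also cannot tell you whether a correctly detected organism is causing the illness. M. pneumoniae can be carried, particularly by children, and its DNA can persist after infection. That may matter for an individual patient, but it does not make the detection false, and in people with pneumonia these signals will usually be clinically relevant.

I would report all twenty as M. pneumoniae DNA detected and treat them as true positives, to be read alongside the clinical picture. About 10% is a plausible rate in pneumonia, and finding neither of the other bacteria is unsurprising, although a nasopharyngeal swab does not exclude Legionella. The suggestion alone gives you no reason to withhold results or sequence every positive.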